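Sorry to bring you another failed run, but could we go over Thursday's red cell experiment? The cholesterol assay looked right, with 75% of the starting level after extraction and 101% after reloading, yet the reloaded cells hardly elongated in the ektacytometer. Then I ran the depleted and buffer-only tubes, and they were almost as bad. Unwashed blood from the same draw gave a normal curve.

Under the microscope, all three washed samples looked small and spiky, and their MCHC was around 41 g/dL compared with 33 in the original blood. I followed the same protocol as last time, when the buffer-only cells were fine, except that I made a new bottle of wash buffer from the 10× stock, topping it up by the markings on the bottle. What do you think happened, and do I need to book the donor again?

Your new wash buffer was most likely too concentrated. All three washed samples shrank while the unwashed blood was fine, and an MCHC rising from 33 to 41 g/dL means the cells lost about a fifth of their volume, making them too viscous inside to elongate well. You'll probably need another draw, but check the buffer first.

Measure its osmolality, which should be about 285 to 300 mOsm/kg. I'd expect 400 or more from that much shrinkage. Without an osmometer, compare its conductivity with a carefully made dilution. Bottle markings are rough, but an error this large suggests too much stock, too little water or poor mixing as well, so sample the bottle before and after shaking. If an accurate dilution also reads high, replace the stock. If osmolality is normal, check the pH and that you used the right stock, then compare against bought 1× buffer.

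If you have cells left, wash some into verified buffer with 5 mM glucose and 0.1% albumin, give them 30 minutes at 37 °C, and recheck shape, MCHC and elongation. Recovery would support the diagnosis, though failure wouldn't exclude it in cells this old. Simple shrinkage should largely reverse in isotonic ektacytometry medium, so the poor curves may also reflect lasting damage, and I wouldn't use rescued cells for your comparison.

For the repeat, make sure the stock has no crystals, measure 100 mL in a cylinder, bring it to 1 L, mix thoroughly and check osmolality and pH. Remake any treatment solutions prepared from the suspect bottle. On the day, wash one small aliquot and confirm a normal MCHC and curve before committing the rest.

Keep your extraction and reloading conditions, since 75% and 101% are just what you wanted, and confirm those values in the corrected buffer. If the buffer-only cells are then normal but the reloaded ones stay stiff, compare them live with the cholesterol probe mCherry-D4. Cholesterol-enriched domains at the rim can stay missing despite restored content, though their effect on elongation is uncertain.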